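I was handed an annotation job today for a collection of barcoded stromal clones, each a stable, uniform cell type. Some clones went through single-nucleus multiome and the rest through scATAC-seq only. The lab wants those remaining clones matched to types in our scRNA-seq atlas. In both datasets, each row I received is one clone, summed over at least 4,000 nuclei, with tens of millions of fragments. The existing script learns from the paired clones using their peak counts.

Before running it, I should decide whether peaks are a sensible input. They can cause trouble when labels pass through multiome data to individual nuclei, because any one nucleus misses most of its open sites. For that job I would start with gene activity scores, accepting the loss of distal enhancers in return for steadier counts.

My rows, though, are whole clones, on both the training side and the prediction side. With thousands of nuclei behind each row, an open site will have plenty of fragments. Nobody needs a label for a single nucleus, and the clones are uniform, so the sums hide no mixtures. I have no dropout to fix by collapsing peaks into genes.

I will keep the script's peak input. I'll confirm that the two matrices share peak coordinates and normalization, score the paired clones against the atlas using their RNA, and fit the regression from peaks to those scores. After the routine check on held-out clones, I'll give each remaining clone its best-scoring type.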